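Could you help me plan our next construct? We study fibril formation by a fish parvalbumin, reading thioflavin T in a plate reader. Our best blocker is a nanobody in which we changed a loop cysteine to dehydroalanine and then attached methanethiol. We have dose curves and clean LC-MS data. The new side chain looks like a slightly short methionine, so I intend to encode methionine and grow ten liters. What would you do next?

Hold off on the ten liters, and assume for now that methionine will forfeit the improvement. Besides differing in length, your residue is present as both D and L, and the reactions may have reshaped its loop. LC-MS sees neither feature. Express a small batch and put half through your complete modification procedure. Run both halves alongside the parent and your blocker across the same concentrations, with and without seeds. Scale up the mutant only if, untreated, it inhibits equally under both conditions. There is too little evidence to give odds, so keep making the adduct meanwhile.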